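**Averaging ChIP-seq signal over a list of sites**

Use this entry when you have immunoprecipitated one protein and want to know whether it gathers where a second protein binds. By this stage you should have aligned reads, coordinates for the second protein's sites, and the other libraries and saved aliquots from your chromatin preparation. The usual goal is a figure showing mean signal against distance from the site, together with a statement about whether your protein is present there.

1. Profile matched input at test sites and position-matched unbound controls. Chromatin alone can create a two- to threefold bump despite flat IgG, flat controls and mappability correction.
2. Divide ChIP reads per input read at test sites by the same ratio at controls, which cancels recovery bias and library size. Apply Fisher's exact test to each bin's four counts.
3. If the result exceeds one, inspect input, because a dip inflates it.
4. Require independent confirmation, or signal loss with the same antibody in knockout or untagged cells, because active promoters and highly transcribed genes can exceed input artifactually.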